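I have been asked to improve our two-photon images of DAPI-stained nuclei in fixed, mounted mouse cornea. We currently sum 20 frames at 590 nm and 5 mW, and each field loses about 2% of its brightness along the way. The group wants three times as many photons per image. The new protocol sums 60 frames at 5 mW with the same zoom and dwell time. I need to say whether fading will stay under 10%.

Would I need to know how bleaching scales with power? That matters when power changes, because the familiar cubic rule can badly overstate fading in fixed DAPI, whose exponent appears to be above 1 but no higher than 2. Here both protocols use 5 mW, so the power ratio is 1 and the exponent drops out. I can simply scale by frame count. For exponential decay, three times the frames leaves 0.98³ of the brightness, a loss of about 6%. That meets the limit, so I will go ahead with 60 frames.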